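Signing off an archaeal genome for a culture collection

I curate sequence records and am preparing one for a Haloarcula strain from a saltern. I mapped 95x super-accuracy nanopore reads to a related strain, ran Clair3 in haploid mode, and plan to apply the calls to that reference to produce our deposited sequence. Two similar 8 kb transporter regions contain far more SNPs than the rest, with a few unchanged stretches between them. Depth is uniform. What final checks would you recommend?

**Best answer:** Build those two regions separately, using an assembly that spans each one or reads anchored well into unique sequence, preferably on either side. Count the supporting reads, since a good average read length does not ensure enough at these loci.

Your current workflow inserts the relative's base wherever Clair3 is silent. In long repeats packed with differences, that silence can arise because misplaced reads from the partner copy water down the real allele. Uniform depth is compatible with such swapping, so your "unchanged" stretches might conceal SNPs.

Inspect the per-base proportions in both regions. Mixtures clearly exceeding those in single-copy sequence are a warning, especially if one allele matches the partner. They should resolve in the anchored reads. If they do not, consider extra copies or a heterogeneous culture.

Get a second call set from Medaka, matched to your basecalling model, because most alternatives share Clair3's weakness. Support for Medaka's edge is scant and comes from bacteria, so check it against the rebuilt regions. Deposit the sequence you can resolve, and annotate any remainder as unresolved. There is no need to mask every repeat.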